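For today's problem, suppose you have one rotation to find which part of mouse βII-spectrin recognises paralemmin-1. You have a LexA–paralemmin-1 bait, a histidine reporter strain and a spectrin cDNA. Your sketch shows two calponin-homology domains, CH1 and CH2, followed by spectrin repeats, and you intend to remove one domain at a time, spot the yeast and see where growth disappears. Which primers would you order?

Order a primer that starts the prey at residue 185, just past the first helix of CH2. Here is why. Residues 1–411, with both CH domains, give you nothing. Delete CH1, leaving 169–411, and you get a weak signal. Delete that helix too, and 185–411 is strong. Your tidy cuts would leave a suppressing element attached, possibly masking the site, and you might dismiss a real interaction. So spot 169–411 and 185–411 together, check both against empty bait vector, blot their levels, and build your map from 185–411.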